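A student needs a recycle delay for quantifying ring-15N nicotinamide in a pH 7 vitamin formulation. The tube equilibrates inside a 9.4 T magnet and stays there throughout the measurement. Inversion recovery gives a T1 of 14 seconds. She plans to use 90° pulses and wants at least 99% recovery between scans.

Each pulse empties the longitudinal magnetization, which regrows as 1 − exp(−t/T1). Reaching 99% takes 4.6 T1, so wait 70 s.

Trouble arises when hyperpolarized samples cross low fields. Those need ordinary water at pH 12–13, with no protective additive or transfer magnet, because lifetime keeps growing well beyond the pKa. D2O cannot save neutral transfers and may reduce lifetime and polarization in base. Reports conflict, so anyone transferring should compare pH values.

This tube never leaves high field. Keep pH 7, and confirm that doubling the delay barely changes the integral.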